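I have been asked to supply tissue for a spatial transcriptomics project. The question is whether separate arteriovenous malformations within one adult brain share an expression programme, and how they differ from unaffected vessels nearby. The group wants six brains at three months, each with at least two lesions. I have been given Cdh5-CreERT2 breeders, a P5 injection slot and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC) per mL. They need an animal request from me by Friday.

The usual move would be to trim a standard delivery dose to something like 1×10⁹ GC, but that would leave me with nearly 60 lesions a brain and fewer survivors. Standard doses aim to reach cells everywhere, and I need only a couple of initiating events. With that much disease, I could not trust my neighbouring tissue to be unaffected.

So I should reason backwards from the count. At roughly 1.6×10⁷ GC per lesion, **3×10⁷ GC** buys an average near 1.9. The evidence for that conversion is slim, and our titre may be off. I will first try 1×10⁷, 3×10⁷ and 1×10⁸ GC and look at number, separation and three-month survival. If brains hold dozens, or pups die around weaning, I will drop by at least a factor of ten.

For 10 µL injections I need 3×10⁹ GC/mL. Using PBS with 0.001% Pluronic F-68, I will go 1:100, then 1:10, then add 300 µL of that to 700 µL of diluent. It goes in retro-orbitally under anaesthesia at P5, with 100 µg tamoxifen in corn oil under the skin before the session ends. My controls will be Cre-positive littermates given empty vector and tamoxifen. If the age, capsid, promoter or background changes, I must calibrate again.

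How many pups does that mean? If counts are Poisson, only about 57% of brains will have two or more lesions. Guessing 80% survival, I get 6/(0.80 × 0.57), so I need 14 Cre-positive pups. I will request 17, with pilot and control animals on top, and adjust once I have my own figures.

I cannot preselect a region for sectioning, as a lesion may be 300–500 µm wide and lie anywhere. I will survey whole brains, reserve extra animals for latex infusion and clearing to confirm feeders and drainers, and examine spleens and spinal cords for haemorrhage. I should also tell the group that some expression changes may reflect viral KRAS overexpression more than human disease.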